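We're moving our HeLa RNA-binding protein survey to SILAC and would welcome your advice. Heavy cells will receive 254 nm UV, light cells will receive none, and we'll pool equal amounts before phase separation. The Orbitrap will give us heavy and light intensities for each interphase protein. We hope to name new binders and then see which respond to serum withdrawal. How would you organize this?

Put each new candidate through an RNase gel-shift test before naming it a binder. Some protein increases with UV despite having no detectable RNA attached, and doubtful hits survive pooling. Your design is workable, though it hasn't been shown to outperform separate extraction.

Precipitate the interphase with lithium chloride in isopropanol, mixing slowly, then remove DNA and precipitate once more. Reserve material before adding trypsin. Incubate matched portions with and without RNase for two hours at 37 °C, and immunoblot with input and a separate unirradiated preparation. Look for a clear, UV-specific gain at normal mass as digestion removes the RNA that slowed the protein. Nucleolin should show it, and β-tubulin should not.

Don't rely on significance alone, because cleaner samples make more trace proteins significant. Assuming both channels have equal background, estimate bound-to-free as (heavy − light)/(2 × light). Test serum effects only where this exceeds 3. You'll exclude some binders but uncover changes otherwise missed.

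Confirm changes near that cutoff by gel, and withhold nonshifting candidates until they pass an independent in-cell assay.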